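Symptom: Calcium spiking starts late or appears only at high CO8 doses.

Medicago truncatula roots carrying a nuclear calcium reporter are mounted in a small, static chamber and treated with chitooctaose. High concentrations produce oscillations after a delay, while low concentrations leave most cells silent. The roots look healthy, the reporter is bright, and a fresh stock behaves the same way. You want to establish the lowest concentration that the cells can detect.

Protect the CO8 before accepting that threshold. Root chitinases can eliminate about half within 10 minutes, and fragments under four residues trigger no oscillations. Rinsed roots can still secrete these enzymes.

Pretreat with 1 mM acetazolamide for 30 minutes, and keep it at 1 mM in every CO8 solution during imaging. Expect earlier spiking and responses at lower doses. Run a parallel series without inhibitor, matching solvent and pH, and include an inhibitor-only control. Report both thresholds. The protected one should better represent the cells, although some breakdown persists.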